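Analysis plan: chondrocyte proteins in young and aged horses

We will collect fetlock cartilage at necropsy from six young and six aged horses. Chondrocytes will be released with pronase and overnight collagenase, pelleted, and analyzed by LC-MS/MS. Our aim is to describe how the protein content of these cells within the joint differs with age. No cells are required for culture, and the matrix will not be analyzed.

Fresh fragments will be fixed in 0.1% paraformaldehyde for 2 hours at 4°C and washed in PBS before any enzyme is added. Living chondrocytes remodel their proteome during isolation, which could distort age differences. We will not rely on faster digestion or translation inhibitors, because signaling and degradation would continue. Lightly fixed cartilage still releases cells and can yield about 7,000 quantifiable proteins. Since this only approximates the native state and our material may behave differently, we will first compare equine samples fixed before and after digestion, expecting less of the stress protein HMOX1 with early fixation.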